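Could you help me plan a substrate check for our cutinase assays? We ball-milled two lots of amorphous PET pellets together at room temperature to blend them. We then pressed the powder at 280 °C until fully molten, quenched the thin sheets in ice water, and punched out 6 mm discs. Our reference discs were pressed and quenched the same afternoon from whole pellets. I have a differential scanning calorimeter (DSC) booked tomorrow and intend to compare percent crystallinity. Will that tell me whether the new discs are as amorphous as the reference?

A first-heating DSC trace records what has happened to PET since it was last molten. Some crystals form during the scan and release heat, and then all the crystals melt and absorb heat. The difference estimates the crystallinity that the sample started with.

That figure can mislead when milled powder goes straight into an assay. Grinding can turn mobile amorphous material into a rigid amorphous form that resists enzymes, with little change in crystallinity. Such powder also needs the height of its glass-transition step compared with that of unground stock. Your powder, however, was fully melted after milling, which erased its grinding history. Both sets of discs owe their structure to the quench, so your crystallinity comparison is the right one.

1. Take three discs of each kind from different parts of the sheets, since cooling can be uneven.

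2. Dry them at room temperature, and weigh 5–10 mg from each into a pan.

3. Scan from 0 to 300 °C at 10 °C/min on the calibrated instrument. Use the first heating, which reflects your quench.

4. Integrate the cold-crystallization peak, ΔHcc, and the melting peak, ΔHm, in J/g. Draw the baselines consistently, because you are taking a small difference between two larger numbers.

5. Calculate Xc = (ΔHm − |ΔHcc|)/(140 J/g), and find the mean and scatter for each set.

6. Accept the new discs if the means agree. Three percentage points is an unvalidated starting tolerance, so refine it from your replicates.

If the new discs are more crystalline, the likely cause is slow cooling. Press them again and move them into the ice water faster. If they match, go ahead with the cutinase assays.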